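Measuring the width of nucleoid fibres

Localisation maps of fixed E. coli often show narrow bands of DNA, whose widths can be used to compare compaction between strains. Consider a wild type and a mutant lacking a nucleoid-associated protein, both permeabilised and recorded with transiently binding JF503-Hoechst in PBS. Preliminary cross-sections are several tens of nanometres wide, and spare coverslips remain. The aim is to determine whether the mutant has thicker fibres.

Widths read directly from these maps would be inflated by localisation error, which can obscure a modest difference between strains. For a Gaussian profile, σ²(observed) ≈ σ²(fibre) + σ²(localisation). Subtracting the last term is unreliable when it dominates, so it should first be reduced experimentally.

Image the spare coverslips in newly prepared 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, titrated to pH 8.0 after MEA addition. Thiols are easily dismissed here because the probe blinks by binding. Nevertheless, this medium raises photon output over PBS without appreciably shortening events, and should roughly halve the localisation variance for JF503-Hoechst.

Support for this rests on complete recipes in fixed E. coli, so confirm it locally. Record identical cells under matched settings in both media, separated by at least three washes. Assess photons per frame, NeNA precision, event duration and the steadiness of the localisation rate before merging. Then acquire both strains in Tris–MEA, merge consecutive localisations, and correct the widths using the precision of the final data.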